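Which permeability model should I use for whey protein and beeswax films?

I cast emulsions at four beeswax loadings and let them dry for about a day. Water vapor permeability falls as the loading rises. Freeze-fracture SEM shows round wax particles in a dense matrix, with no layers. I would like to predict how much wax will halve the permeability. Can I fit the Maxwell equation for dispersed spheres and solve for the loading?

Best answer: Establish where the wax sits before fitting. A coated fracture mostly shows topography, so waxy zones at the faces can merge visually with the protein. Your particles prove only that some wax stayed inside.

Recast with Sudan III added to the wax before emulsifying, keeping the drying unchanged. View cross-sections by differential interference contrast at about 200×, alongside a wax-free film to exclude edge effects. Look for colored bands at both faces, since the underside can collect wax even though wax creams upward. Then survey several fields on each surface by SEM at 1000–2500× for crusts or irregular coatings.

If dye extends through the thickness and the surfaces agree, Maxwell is a reasonable starting point. If you find bands, treat the film as resistances in series, L/P = Σ(Lᵢ/Pᵢ), where L is thickness, P is permeability and i labels each layer. A continuous waxy layer can dominate that sum and spoil a prediction based on spheres.

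Evidence for hidden layers is limited and qualitative, so let your own sections decide.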